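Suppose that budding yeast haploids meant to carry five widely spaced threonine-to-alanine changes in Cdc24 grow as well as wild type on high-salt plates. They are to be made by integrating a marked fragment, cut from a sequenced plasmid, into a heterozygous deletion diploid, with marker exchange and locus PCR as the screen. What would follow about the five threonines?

Growth reflects the codons a haploid actually has. Plasmid sequencing establishes the input, while markers and PCR establish the insertion site. CDC24 haploids can satisfy all three yet remain wild type at one or both of the two most 5′ sites, so nothing yet follows about the full set.

Sequence the whole allele from each haploid's genomic DNA and compare it with the construct. If sites keep vanishing, use a centromeric plasmid in the deletion background and sequence those haploids also. Draw conclusions only about the alanines you find.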